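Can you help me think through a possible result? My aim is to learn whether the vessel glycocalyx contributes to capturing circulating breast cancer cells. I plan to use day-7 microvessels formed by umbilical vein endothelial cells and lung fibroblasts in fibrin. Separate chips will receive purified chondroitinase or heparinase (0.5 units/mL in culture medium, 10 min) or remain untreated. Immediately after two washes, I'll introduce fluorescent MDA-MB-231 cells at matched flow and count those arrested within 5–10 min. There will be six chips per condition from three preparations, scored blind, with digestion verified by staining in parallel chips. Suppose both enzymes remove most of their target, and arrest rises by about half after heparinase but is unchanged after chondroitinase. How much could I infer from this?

You could reasonably infer that heparan sulfate normally restrains early tumour cell arrest in these vessels, while chondroitin sulfate makes no detectable net contribution. The glycocalyx would therefore influence capture, with its heparan sulfate acting mainly as a barrier.

If heparan sulfate were chiefly an attachment site, removing it should reduce arrest. A rise of about half points the other way, and fits a hydrated, negatively charged coat that keeps passing cells away from adhesion molecules nearer the membrane. The staining makes the chondroitinase result informative too, because failed digestion would not explain it. The confidence interval will show how large an effect you can exclude.

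I did consider whether the enzymes might inflame the endothelium and make it stickier that way. However, inducing E-selectin, VCAM-1 or extra ICAM-1 requires transcription and protein synthesis, taking an hour or more and usually several hours to peak. Your count finishes roughly 20 to 25 minutes after enzyme addition. Stored P-selectin can emerge faster, but a brief treatment with purified enzyme in medium is an unlikely trigger, and unchanged arrest after chondroitinase argues against a general response to enzyme handling and washing. Loss of heparan sulfate is much the better explanation.

With matched flow, blind scoring and a consistent increase across the three preparations, you can report that removing heparan sulfate raises initial MDA-MB-231 arrest about 1.5-fold in this model.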